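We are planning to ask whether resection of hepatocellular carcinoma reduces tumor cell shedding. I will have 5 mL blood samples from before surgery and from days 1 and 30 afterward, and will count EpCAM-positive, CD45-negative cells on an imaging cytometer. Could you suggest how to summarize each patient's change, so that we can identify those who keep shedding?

Use paired counts per 5 mL, but first widen what you count. Imaging shows CD45-positive circulating tumor cells in liver cancer, and your gate drops them. If their share changes after surgery, continued shedding could look like clearance.

At every visit, stain undepleted, Fc-blocked mononuclear cells, combining CD3, CD14, CD16, CD19, CD20 and CD56 into one leukocyte lineage channel. Select live, nucleated, lineage-negative, EpCAM-positive singlets, and only then divide them by CD45.

That recovers only part of the excluded population. Review lineage-positive, EpCAM-positive images separately, since CD3, CD14 or CD16 appears on tumor cells in some other cancers. Remove doublets and leukocytes from both groups. Pictures can still fool you, so ideally sort candidates from a parallel tube for copy-number comparison with the patient's leukocytes.

Count subsets as candidates when they exceed the background in equal volumes of healthy blood. Before accepting zeros, confirm recovery of spiked tumor cells, verified as CD45-positive and lineage-negative after about 16 hours across a permeable insert from leukocytes.

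Plot each subset over time, and judge continued shedding from the combined day 30 count.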